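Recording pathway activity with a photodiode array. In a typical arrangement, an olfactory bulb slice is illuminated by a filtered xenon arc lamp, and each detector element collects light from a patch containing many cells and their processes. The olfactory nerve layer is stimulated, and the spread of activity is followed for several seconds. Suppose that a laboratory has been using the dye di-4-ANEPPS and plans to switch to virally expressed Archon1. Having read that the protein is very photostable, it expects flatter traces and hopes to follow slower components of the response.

The laboratory should prepare for more baseline drift after the switch. Archon1's photostability was established in individual cells under intense red laser light. A lamp excites it weakly, and a photodiode, like a camera region, sums all the fluorescence from its patch. Such recordings can be dim and lose several percent in about 3 seconds, whereas the dye may lose nearer one percent. Dimness alone need not explain this, because the absolute loss can also be greater. Fading autofluorescence is a possible but unconfirmed cause.

These expectations have little evidence behind them and may change with filters or expression level. Each rig therefore needs its own measurements.

1. In each field, collect sweeps with no stimulus, keeping illumination and duration identical to the experimental sweeps. Use DC-coupled outputs so that the electronics do not hide the decline.
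2. Remove the dark offset and, before filtering, compute the percentage lost as 100 × (F_start − F_end) / F_start for each element. List resting intensity and absolute loss beside it.
3. Repeat the measurement on unlabeled slices through each filter set to gauge the tissue's own brightness and fading.
4. Subtract each element's unstimulated trace from its stimulated trace, then divide by its resting intensity. An exponential fitted outside the response is an alternative, provided the tail is generously excluded. Population signals take on the order of a hundred milliseconds or more just to fall to about a third of their peak.
5. Process a separate unstimulated sweep identically. It should come out flat, and any slow wave no larger than its residual should be left uninterpreted.

Sensitivity is a separate question from stability. Archon1 may give good evoked signals even when the drift in one sweep is about twice their height. The decision to switch should rest on how clearly the slow components exceed the residual after correction.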